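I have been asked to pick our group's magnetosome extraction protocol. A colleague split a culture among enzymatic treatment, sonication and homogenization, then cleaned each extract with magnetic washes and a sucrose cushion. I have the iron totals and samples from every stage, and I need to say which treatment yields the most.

First I must count cells before and after each treatment, using a permeant DNA stain. Survivors are magnetic and can follow the product through the whole cleanup. Since magnetite holds only around 25–45% of their iron, leaving 10% unbroken could overstate free magnetosomes by about 25–45%, and I might pick the worst protocol. That figure comes from a mass balance and lacks direct validation, so I will also look for cells across many electron microscopy fields. I will trust the iron ranking only where lysis is nearly complete and the products are cell-free.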